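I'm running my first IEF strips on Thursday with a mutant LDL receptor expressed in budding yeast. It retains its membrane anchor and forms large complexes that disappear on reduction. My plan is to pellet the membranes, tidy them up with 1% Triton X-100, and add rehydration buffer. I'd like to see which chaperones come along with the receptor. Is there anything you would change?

Disulfide-linked receptor aggregates can be embedded in membranes, and stripping those membranes with Triton can clump them into masses that IEF buffer cannot dissolve. Drop that wash, or use plain lysis buffer. Mix the membrane pellet directly with 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature, then clarify for 45 minutes at 16,000 × g and 20°C. This is not established for every receptor, so blot equal shares of supernatant and pellet before Thursday to see where yours went.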